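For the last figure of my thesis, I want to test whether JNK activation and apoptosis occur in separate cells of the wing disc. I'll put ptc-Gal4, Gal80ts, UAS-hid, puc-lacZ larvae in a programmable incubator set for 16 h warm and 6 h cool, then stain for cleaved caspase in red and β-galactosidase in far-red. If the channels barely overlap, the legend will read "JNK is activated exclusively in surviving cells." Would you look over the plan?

The far-red signal comes from protein that a cell has made from puc-lacZ and still holds at fixation, while the red signal picks out cells dying at that time. How much they overlap depends on your incubator program. Yours gives labeled survivors and strongly reduced reporter in dying cells. With just 6 h of warmth before the same recovery, both kinds of cell are labeled. You could get exactly the picture you expect and still have the wrong legend.

The most useful change is a second program. Keep the larvae at 18 °C until induction, then run 6 h at 30 °C and 6 h at 18 °C, and dissect. Fewer cells will die. Process these together with your 16 h samples, with controls that lack hid but share each program, and with discs taken the moment the short pulse finishes. That last group will have active caspases and hardly any extra reporter, so the recovery period is necessary.

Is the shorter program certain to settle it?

It does reveal the reporter in dying cells in this system, which is what you need to test "exclusively". The times aren't known to be ideal, though, and it won't explain the long-pulse result. Those dying cells could have activated JNK and then lost the reporter, or they could have had little activity to begin with. That remains an open question.

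Use your free green channel for GFP in the ptc domain, and count reporter-positive cells among the caspase-positive and caspase-negative populations for each program. The positive survivors will be within the green stripe, meaning that they also received Hid, so avoid writing that dying cells induced them.

Then let the comparison decide the legend. If both programs label the same cells, keep your original one and name the times tested. If they label different cells, drop "exclusively", run a time course, and print the pulse and recovery times on every panel.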